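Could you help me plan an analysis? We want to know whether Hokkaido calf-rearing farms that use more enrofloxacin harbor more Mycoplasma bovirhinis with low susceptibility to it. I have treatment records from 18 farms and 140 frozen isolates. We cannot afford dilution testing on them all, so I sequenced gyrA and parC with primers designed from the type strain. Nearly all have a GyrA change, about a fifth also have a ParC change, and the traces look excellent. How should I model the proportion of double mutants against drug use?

Complete the genotyping before fitting anything. Most Japanese isolates examined carry a second gene, parC′, whose protein is only about three-quarters identical to ParC. The relevant substitution often lies only there, while ordinary parC amplifies well and reads as wild type. You could be missing about half of your double mutants, and if those cluster by farm, the apparent effect of drug use could shift either way.

1. Search field-isolate genomes with ParC using tblastn and genetic code 4. Keep divergent hits, set GyrA aside, and expect at least 95% identity within each ParC type. If parC′ does not appear, sequence the genome of an isolate with a high minimum inhibitory concentration (MIC) but wild-type or unamplifiable parC.

2. Make separate primer pairs for gyrA, parC and parC′, giving 450–550 bp products across GyrA codons 70–90 and ParC codons 67–87 (E. coli numbering). Put the 3′ ends on flanking differences between the homologs, and verify specificity by sequencing products from an isolate carrying both.

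3. Obtain all three results for every isolate from cloned cultures. Mixtures can combine different strains' mutations, and parC′ primers can amplify M. verecundum. Accept one absent homolog if controls work, but treat failure of both as invalid.

4. Score low susceptibility when GyrA Ser83 is substituted together with Ser80 in either or both homologs. Score higher susceptibility only when every homolog present is wild type. Measure MICs for other combinations.

5. Spend your remaining MIC budget on a subset that includes parC′-only Ser80 mutants and predicted susceptible isolates. Expect slight overlap around 2–4 µg/mL on agar, and investigate unexplained high values for a missed copy. This check matters because parC′ has not been functionally tested.

Then fit a logistic regression of the corrected calls on drug use, with a random intercept for farm. Describe the outcome as a predicted MIC group, since clinical breakpoints are not established.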